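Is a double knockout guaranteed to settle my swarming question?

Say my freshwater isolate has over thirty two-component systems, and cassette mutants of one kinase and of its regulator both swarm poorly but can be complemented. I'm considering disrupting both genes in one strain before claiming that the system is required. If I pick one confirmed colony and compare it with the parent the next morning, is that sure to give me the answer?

No. The double is the right strain, but one isolate read at an arbitrary time can mislead you. It might carry a secondary mutation, and by morning a slow swarm might have caught up with a parent that ran out of agar.

Do build it, though. Without it you risk calling a dispensable system essential for swarming. Singles can retain a partnerless protein, and complementation removes that condition at the same moment as it restores function. Defective singles with a vigorous double are known for a Burkholderia pair, although yours may differ.

Take two independently made doubles and run replicate plates with the parent and both singles, measuring while all still have space. Specify what would count as a real defect first, and regard the double as normal only if its confidence interval excludes that amount. If the isolates conflict or land in between, replicate further and check for other mutations.

Once the comparison is reliable, drop the requirement claim if the double matches the parent. Keep it if the double is defective and restoring both genes rescues it.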